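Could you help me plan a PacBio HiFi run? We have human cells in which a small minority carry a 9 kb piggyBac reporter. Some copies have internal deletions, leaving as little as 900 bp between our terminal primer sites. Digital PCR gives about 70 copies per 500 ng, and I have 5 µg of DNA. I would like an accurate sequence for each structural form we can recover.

Keep all sizes together, and divide the main amplification into four purified rounds of ten cycles. Set up about six independent reactions as follows.

1. Pre-amplify 500 ng in 50 µl with LongAmp Taq and outer primers for six cycles. Clean with 1.0× beads.
2. Tag both ends in two cycles with nested primers carrying unique molecular identifiers (UMIs) and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Amplify all tagged product with universal primers for ten cycles, extending for ten minutes at 65°C.
4. Clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix. Continue until four rounds are finished.
5. Look for a broad band pattern, then prepare your library, using fmol ≈ 1,515 × ng / mean length in bp.
6. Sequence with filters that admit 900 bp. Group reads by UMI pair, discard chimeric pairings, and aim for about 15 reads per consensus.
7. Merge similarly sized sequences above 99.5% identity, since pre-amplification gives one template several UMIs. Only recurrence across reactions indicates multiple original copies.

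Step 4 matters most. Compounding guessed efficiencies over forty cycles suggests that your deleted reporters will bury the complete ones, and would have you fractionating scarce material. That forecast is far too gloomy for short, purified rounds, where you can expect bands up to full length. Fresh reagents and removal of primer artifacts probably explain this, although the mechanism is unconfirmed. It all happens before sequencing, so your choice of instrument does not change it.

Expect to recover roughly one copy in eight, with possible length bias and dropouts at altered primer sites. Experience comes from proviruses, so compare your deduplicated lengths with a small limiting-dilution set. Fractionate only if long forms are missing.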